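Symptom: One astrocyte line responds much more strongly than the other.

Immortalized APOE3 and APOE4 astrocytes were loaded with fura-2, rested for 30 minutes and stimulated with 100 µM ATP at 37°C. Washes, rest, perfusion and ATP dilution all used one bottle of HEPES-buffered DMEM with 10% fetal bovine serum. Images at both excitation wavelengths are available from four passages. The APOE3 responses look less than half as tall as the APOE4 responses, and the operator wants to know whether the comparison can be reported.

Likely explanation: The lines differ in their response to ATP, and the standard analysis applies.

What to rule out: The bath can distort this comparison when cells are moved into serum-free saline or lipoprotein-deficient medium. APOE3 peaks then climb to about the APOE4 level within minutes, concealing a difference. Here, every solution from the washes onward contained 10% serum, so the cells were not deprived during recording. Even if the dye was loaded without serum, the 30-minute rest comfortably exceeded the five minutes or so needed for recovery. There is no reason to change the bath or repeat the recordings.

Action:

1. Outline the cells and a cell-free background region in each field, applying the same selection rules to both lines.
2. Subtract background separately from the 340 nm and 380 nm signals, then calculate R = F340/F380 for every frame.
3. Make the routine quality checks. Baselines should be steady, pixels should not be clipped, and the 380 nm signal should stay clearly above background at the peak.
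4. Average R before ATP arrives to obtain the resting ratio. Subtract this from the maximum R to obtain the peak rise.
5. Subtract the resting ratio from R at 20 seconds after the peak, and divide by the peak rise to obtain the fraction remaining.
6. Average cells within each coverslip, then coverslips within each passage. Cells sharing a coverslip are not independent replicates.
7. Compare the lines using the four passage means, paired if they were recorded side by side, and give each difference with its confidence interval.

Reporting: If the analysis supports the visual impression, state that the APOE4 line has larger ATP-evoked peaks in medium containing 10% serum. Give the serum lot in the methods, and confine the conclusion to these two lines.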